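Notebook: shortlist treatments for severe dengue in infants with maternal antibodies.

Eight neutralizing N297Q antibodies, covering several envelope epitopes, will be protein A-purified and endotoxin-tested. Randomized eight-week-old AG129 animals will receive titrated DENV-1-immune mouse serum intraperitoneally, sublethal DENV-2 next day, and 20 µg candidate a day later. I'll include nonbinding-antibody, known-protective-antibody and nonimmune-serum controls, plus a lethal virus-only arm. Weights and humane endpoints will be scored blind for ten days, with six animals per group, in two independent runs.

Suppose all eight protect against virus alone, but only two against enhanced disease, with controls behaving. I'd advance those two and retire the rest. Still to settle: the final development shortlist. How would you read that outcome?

Protection against virus alone tells me that all eight antibodies are active in these animals at 20 µg. N297Q largely removes Fc gamma receptor binding, so the candidates are unlikely to be causing enhancement themselves. Endotoxin testing and well-behaved controls also make contamination or a failed challenge unlikely. I would believe the split in this model.

What, then, distinguishes the two winners? They may simply be more potent, with enhanced disease posing the harder test. But virions in that arm also carry serum antibodies whose intact Fc regions promote uptake. A candidate can protect by competing those antibodies off the virion, as well as by neutralizing it. Success then depends on how its epitope overlaps with those targeted by the particular enhancing serum.

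That matters because the screen uses DENV-1-immune mouse serum, while infants carry human maternal IgG. Both can contain abundant fusion-loop antibodies, but human responses often include a substantial prM-directed fraction and a different balance of envelope specificities, shaped by the mother's infections. A candidate that displaces the dominant mouse antibodies could leave human enhancing antibodies bound, and one of the six failures could fare better against them. Titrating the serum sets the strength of enhancement without matching its specificity. Neither the known protective control nor a second run tests that mismatch.

Adult AG129 mice also differ from infants in age and interferon signaling. This limits prediction of clinical efficacy, but gives me less reason to expect a reordering by epitope.

I would treat the two as provisional leads and make one change before retiring anything: titrate all eight for suppression of DENV-2 enhancement in human Fc receptor-bearing cells, using several dengue-immune maternal or cord sera at enhancing dilutions, with the mouse serum alongside. The shortlist should favor candidates that work across donors. I am fairly confident that serum dependence is a real risk, though unsure whether it will change the winners.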